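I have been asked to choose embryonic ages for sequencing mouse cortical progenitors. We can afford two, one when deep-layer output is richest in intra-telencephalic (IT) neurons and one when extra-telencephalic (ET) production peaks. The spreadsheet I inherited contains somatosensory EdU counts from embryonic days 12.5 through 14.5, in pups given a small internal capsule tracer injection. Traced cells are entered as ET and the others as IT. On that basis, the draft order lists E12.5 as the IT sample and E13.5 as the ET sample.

I will recommend holding the order until callosal tracing has identified the IT neurons, and provisionally budgeting for E13.5 as ET and E14.5 as IT. Small capsule injections catch mainly E13.5 births. E12.5 neurons escape them but also lack callosal labeling, so the spreadsheet's early IT peak is probably false. We could end up presenting genes of young progenitors as an IT program.

To settle the ages, I need pups from each pulse date injected on postnatal day 5, before transient IT axons disappear. I will saturate the corpus callosum at two sites, each with about 460 nl of 0.5% fluorescent cholera toxin B. Five days later, I will examine the other hemisphere, discarding brains without labeling in most upper-layer neurons. Within each deep layer and date, callosally traced EdU neurons divided by all excitatory EdU neurons gives the IT share that should guide our choice.

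A subset will also receive capsule tracer in another color. I will keep doubly unlabeled cells separate and test for TLE4, since their identity remains uncertain.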